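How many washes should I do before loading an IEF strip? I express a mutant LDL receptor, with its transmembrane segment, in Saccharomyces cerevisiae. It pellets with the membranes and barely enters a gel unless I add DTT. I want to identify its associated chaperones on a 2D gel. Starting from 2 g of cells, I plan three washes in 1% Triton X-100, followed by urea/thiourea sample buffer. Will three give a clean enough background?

Leave out the Triton washes altogether. They can convert disulfide-linked aggregates in yeast membranes into larger masses that withstand your sample buffer, so the receptor could end up in the pellet you throw away.

Break the cells in detergent-free buffer, remove debris at 800 × g for 5 minutes, and pellet the membranes in the cold at 16,000 × g for 45 minutes. If you want a rinse, use 2 mL of that same buffer. Avoid 1 M NaCl here, as it may strip the large chaperones you are after.

Resuspend straight into 1 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is fine within this mixture, and DTT is required. Mix for an hour at room temperature, repeat the long spin at 20°C, and bring the supernatant to 0.5% ampholytes.

Your receptor may behave differently, since this advice rests on few proteins. Boil the residue in 4% SDS with DTT and immunoblot it beside an equal proportion of supernatant. Judge any extra wash against an unwashed aliquot.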